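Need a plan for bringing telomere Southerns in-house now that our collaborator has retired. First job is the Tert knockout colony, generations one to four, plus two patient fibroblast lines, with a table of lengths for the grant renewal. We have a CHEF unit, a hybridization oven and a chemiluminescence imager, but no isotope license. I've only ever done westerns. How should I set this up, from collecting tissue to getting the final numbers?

I'd run pulsed-field TRF blots with a DIG-labeled telomere probe, since detection works much like a western. Start with Roche's TeloTAGGG kit and practice on DNA your collaborator measured.

- Collect spleens from about five age-matched mice per generation, plus wild types. Embed fresh cells at roughly a million per agarose plug to prevent shearing.
- Treat with proteinase K overnight at 50°C, inactivate with PMSF, wash well, and digest overnight with MboI.
- Run 1% agarose in 0.5× TBE at 6 V/cm and 14°C, switching at 1–6 seconds for about 16 hours, with markers spanning 5–200 kb.
- For fibroblasts, record the passage, digest 2 µg of DNA with HinfI and RsaI, and use an ordinary 0.8% gel.
- Photograph the ladders beside a ruler, depurinate, denature, neutralize, and transfer overnight to positively charged nylon.
- Crosslink, hybridize at 42°C, wash, detect with anti-DIG, and image without saturation. Keep the membrane wet once hybridized to avoid background.

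Subtract background and calculate mean length as ΣOD/Σ(OD/L), where L is the fragment size at each position. Tabulate mean, SD and n, with a shared reference on every gel.

Mouse fragments can include roughly 10 kb of subtelomere, depending on strain and enzyme, versus a few kb in humans. This cancels between generations but distorts comparisons with patients. Plot mean length against total signal for equally loaded mouse lanes on one gel, subtract the zero-signal intercept, and list these estimated repeat lengths too. The patient lines need their own offset.

Allow six to eight weeks. Adjacent generations may overlap, so add Q-FISH if you need to show critically short ends.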